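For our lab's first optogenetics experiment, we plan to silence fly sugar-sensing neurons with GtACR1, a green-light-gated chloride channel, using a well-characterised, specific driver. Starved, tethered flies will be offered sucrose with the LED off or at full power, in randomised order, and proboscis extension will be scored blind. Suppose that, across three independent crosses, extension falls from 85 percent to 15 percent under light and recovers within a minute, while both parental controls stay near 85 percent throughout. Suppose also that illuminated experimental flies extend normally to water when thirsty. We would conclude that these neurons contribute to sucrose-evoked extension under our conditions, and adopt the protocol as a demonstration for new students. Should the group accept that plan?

Let's take a fly from the vial to the score sheet. GtACR1 needs retinal, and too little in the food could leave it inactive, but that would give no effect, and we are supposing a fall from 85 to 15 percent. The fly is then starved and tethered, which could weaken it, as could expressing the channel. Yet it responds as well as its parents in the dark, so it reaches the test in working order.

Now the LED comes on at full power, which is where I would most expect trouble. The fly can see green light and may be warmed or startled by it. But both parental controls receive that light and keep extending. Could opening the channel immobilise only the experimental flies, perhaps through stray expression in motor neurons? Then they should also fail to extend to water when thirsty, and they extend normally. Water is sensed mainly by a separate class of taste neurons, which I know from fly biology, so this tests the same movement through a different input.

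Inside the sugar neurons, chloride flow could in principle depolarise the terminals. However, activating these cells promotes extension, and we see the opposite, so excitation is a poor explanation.

Over repeated offers, the fly might habituate or swallow enough sucrose to lose interest. Randomised order spreads that across light and dark trials, and satiety would not lift within a minute of the LED going off. That recovery also argues against damage. Finally, a scorer might glimpse the light, but with blind scoring, any resulting bias should affect the illuminated parents too. Three independent crosses make one odd vial implausible.

That leaves the 15 percent that still respond, which could reflect incomplete silencing or other sensory input. Either would matter if we claimed these neurons were the only route, but we claim only that they contribute under our conditions.

I am confident the results would support that. The group should accept the conclusion and adopt the demonstration as it stands.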